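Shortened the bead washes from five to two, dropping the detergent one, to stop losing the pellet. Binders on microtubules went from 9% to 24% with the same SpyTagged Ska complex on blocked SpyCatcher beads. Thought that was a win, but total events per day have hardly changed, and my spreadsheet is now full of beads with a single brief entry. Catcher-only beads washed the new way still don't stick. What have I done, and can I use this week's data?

You've probably left Ska on the beads that is adsorbed rather than covalently coupled, which the detergent wash used to remove. It can bind a microtubule, pull off the bead under load and leave one brief entry. That would give more binders without more productive beads. Catcher-only beads can't reveal this because they never saw Ska.

To check, saturate some Catcher beads with free SpyTag peptide, add Ska as usual, and split them between the old and new washes. Single events mainly after the short protocol would confirm it. Either way, go back to five washes including the detergent. To keep the pellet, use low-binding tubes, start with more beads and leave 10 to 20 µL behind each time. About 0.02% Tween 20 in the earlier washes also cuts losses to the tube walls.

Don't use this week's 24% as evidence of single-molecule occupancy, or pool the one-off events into lifetimes or rupture forces, since they may measure Ska leaving the bead. Recount with only beads that gave at least two separate loaded events as active, raising the cutoff if the peptide-blocked beads pass it. Report single-event beads separately but keep them in the total tested. You may well be back near 9%.

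Beads with long runs may be salvageable. Apply the same minimum event count to old and new data, drop each bead's first event, and compare the distributions. If they agree, keep those beads as flagged supporting data and report the filter, but repeat any key measurement with properly washed beads.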